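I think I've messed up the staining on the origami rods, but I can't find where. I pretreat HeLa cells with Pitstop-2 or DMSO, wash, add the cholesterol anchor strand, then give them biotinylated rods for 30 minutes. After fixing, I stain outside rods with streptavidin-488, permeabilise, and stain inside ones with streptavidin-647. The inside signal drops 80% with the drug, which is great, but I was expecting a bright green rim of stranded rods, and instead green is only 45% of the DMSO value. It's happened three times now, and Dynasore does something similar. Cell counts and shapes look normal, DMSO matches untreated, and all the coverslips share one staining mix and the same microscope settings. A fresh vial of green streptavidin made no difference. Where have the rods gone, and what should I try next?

Your staining is probably fine. Most likely fewer rods attached, and the rest left in the washes. Inhibitor pretreatment can lower surface binding as well as uptake, even with cholesterol anchors, so blocking entry needn't leave a bright rim. The mechanism is uncertain, but there are two possibilities to test:

- Pretreatment reduced anchor insertion, through membrane changes or residual drug interacting with the cholesterol strand. Try anchoring before adding the drug.
- The drug interferes with rod attachment, or stranded rods shed during incubation and washing. Prebind the rods in the cold, wash gently and fix promptly.

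To separate these, pretreat with drug or DMSO, add anchor as usual, then bind rods on ice for 30 minutes. Fix immediately and stain without permeabilising. Lower green with drug shows a binding defect, and a fluorescent anchor in parallel wells tells you whether insertion is responsible. If binding is equal, warm the cells and look for shed rods in the medium.

For the next uptake run, load anchor, bind rods cold, wash, then add inhibitor in cold serum-free medium and keep it present during warming. Pitstop-2 and Dynasore are reversible, so your wash may be lifting the block. Include transferrin as a check.

Don't quote 80% as entry inhibition yet. Inside signal at 20% of control against 45% outside suggests entry is impaired too, but uptake needn't be proportional to binding. Titrate rods on DMSO cells, plot inside against surface signal, and check whether treated cells fall below that curve. If the drugs still disturb attachment at lower doses, use clathrin or AP-2 knockdown instead.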